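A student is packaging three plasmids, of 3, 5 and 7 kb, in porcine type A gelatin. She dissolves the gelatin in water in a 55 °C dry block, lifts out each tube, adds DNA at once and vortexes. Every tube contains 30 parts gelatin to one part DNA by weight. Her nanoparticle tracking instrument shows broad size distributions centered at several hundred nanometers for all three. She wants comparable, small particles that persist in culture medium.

**Question 1. Should she conclude that these plasmids are too long to pack tightly?**

No. Plasmids in this range can form small particles. She should first change the condition all three tubes share, which is that the gelatin is hot when the DNA arrives. Hot, flexible chains might seem better at wrapping DNA, but assembly at 55 °C tends to give particles at least twice as wide, and far more varied, than assembly at 37 °C. Compact packing may require gelatin helices that disappear above roughly 40 °C, although this is unproven. Even room temperature is preferable to hot mixing.

**Question 2. How should she prepare the next set?**

She should still dissolve the gelatin at 55 °C, using purified water near pH 6 without added salt. She then equilibrates the gelatin and each 100 µg/mL plasmid solution in a block at 37 °C. The gelatin concentration equals the mass ratio times the DNA concentration, so 2–10 mg/mL covers 20:1 to 100:1. For each ratio, she adds DNA to an equal volume of gelatin and vortexes at maximum speed for one minute.

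Alongside tracking, she needs zeta potential and light scattering measurements. Her targets are 150–200 nm, a polydispersity index around 0.2 and a slight charge of either sign. She must never interpolate between successful ratios, because a neutral, aggregating mixture may lie between them. The temperature guidance rests on one gelatin at 100:1, so she should also compare 23, 37 and 55 °C with her own materials.

**Question 3. How can she make the particles last, and verify it?**

Once they have formed, she gives them four rounds of 30 minutes at 55 °C and 5 minutes at 0 °C. This probably gels the complexes and needs no crosslinker. She then counts cycled and uncycled particles by tracking before and after four hours in medium at 37 °C. Several times more cycled particles may survive, though over half may still be lost. The benefit is untested outside 30:1.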